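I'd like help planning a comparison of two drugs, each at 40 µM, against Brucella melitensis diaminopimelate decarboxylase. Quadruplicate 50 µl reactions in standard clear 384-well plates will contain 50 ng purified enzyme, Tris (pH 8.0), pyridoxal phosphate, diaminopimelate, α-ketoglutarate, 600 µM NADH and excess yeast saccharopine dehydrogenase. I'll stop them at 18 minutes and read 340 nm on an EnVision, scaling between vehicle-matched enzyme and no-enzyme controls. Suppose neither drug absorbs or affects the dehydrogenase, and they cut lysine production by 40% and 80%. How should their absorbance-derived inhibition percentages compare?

With the dehydrogenase in excess, each lysine formed costs one NADH, so the fall in absorbance at 340 nm tracks lysine production. Your scaling will preserve that relationship provided absorbance is proportional to NADH across the assay window.

A concentration of 600 µM does sound high enough to saturate a reader, since it would give about 3.7 absorbance units in a 1 cm cuvette. However, 50 µl in a standard 384-well plate is only roughly 0.45 to 0.5 cm deep. Your no-enzyme wells should therefore read roughly 1.7 to 1.9, plus a little plate background, which is within an EnVision's working range. Every well with active enzyme will read lower. Any slight curvature at the top would be far too small to blur a difference between 40% and 80%.

Calculate percent inhibition as 100 × (drug well − enzyme control) / (no-enzyme control − enzyme control), using the means of your quadruplicates. Plate background and path length cancel in that ratio. For illustration, if the no-enzyme control reads 1.80 and the uninhibited enzyme reads 1.20, the weaker drug will read 1.44 and the stronger one 1.68.

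The absorbance-derived values should come out at about 40% and 80%, within replicate scatter, with the stronger drug showing twice the percent inhibition of the weaker at 40 µM.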